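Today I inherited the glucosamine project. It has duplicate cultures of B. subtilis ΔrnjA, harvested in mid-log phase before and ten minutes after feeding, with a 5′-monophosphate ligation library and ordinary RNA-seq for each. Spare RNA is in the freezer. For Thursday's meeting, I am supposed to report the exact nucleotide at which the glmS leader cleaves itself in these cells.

My first impulse is to report the tallest peak, but what could the ligase have captured? The ribozyme leaves a 5′-hydroxyl, so its fresh product is invisible here. In cells without RNase J1, an unidentified activity takes off two nucleotides and leaves a monophosphate. If +1 is the first base after the cut, I should find almost nothing there and a clear peak at +3. Reporting that peak would get both the position and the chemistry wrong.

So, for a peak at transcript position p, I will provisionally put the cut between p − 3 and p − 2.

The frozen RNA lets me check. I will treat an aliquot with T4 polynucleotide kinase and ATP before ligation, which should add a signal at p − 2. End-enriched sequencing with cDNA circularization would also reveal the original end, since it ignores phosphorylation.

On Thursday I will label the cut as inferred. I won't convert peak height into percent cleavage, because the fraction that gets trimmed is not established.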